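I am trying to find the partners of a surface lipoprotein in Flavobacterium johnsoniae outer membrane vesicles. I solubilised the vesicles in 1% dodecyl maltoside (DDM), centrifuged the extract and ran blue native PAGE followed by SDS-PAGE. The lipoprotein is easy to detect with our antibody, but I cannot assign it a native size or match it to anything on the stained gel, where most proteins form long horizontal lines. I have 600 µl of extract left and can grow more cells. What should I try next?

Your gel cannot yet tell you whether the lipoprotein has partners. Vesicle extracts can streak like this even when perfectly clear, and the suspected reason is membrane lipid that the detergent has dissolved. It will not pellet in another clearing spin and will probably accompany the protein through a desalting column. I would wash the extract by ultrafiltration, working cold throughout.

1. Divide it into three 200 µl portions, and leave one alone.
2. Add 1.8 ml of native sample buffer with 0.5% DDM to each of the others.
3. Reduce each to 200 µl in a regenerated cellulose concentrator rated at 100 kDa. The cutoff matters, because it holds complexes while letting much of the micellar DDM through. Begin with short spins at around 3,000 × g, mixing gently at each pause.
4. Wash one of these portions again, using 0.1% DDM buffer.
5. Measure the protein in all three. Immediately before loading, add Coomassie G-250 at about one part to four parts detergent. A 20 µl sample in nominally 0.5% DDM takes 0.5 µl of 5% dye.
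6. Run matched protein loads in both dimensions, and blot the filtrates to check for escaped lipoprotein.
7. Adopt the fewest washes that produce compact spots in vertical columns. New, smaller assemblies may mean that the complex is coming apart.

This remedy rests on qualitative results from a single species, so let your own comparison decide. Any native size you obtain will be an estimate.

If the streaks remain, make a larger batch. Layer 3 ml over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. Spin in an SW40 Ti rotor at 40,000 rpm and 8 °C for about 46 hours, collect 0.5 ml fractions, and run those with the strongest antibody signal.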